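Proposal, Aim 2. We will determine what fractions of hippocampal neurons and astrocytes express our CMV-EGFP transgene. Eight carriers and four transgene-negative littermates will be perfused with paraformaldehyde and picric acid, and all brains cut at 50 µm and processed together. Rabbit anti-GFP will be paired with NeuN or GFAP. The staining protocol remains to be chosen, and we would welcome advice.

Review. The usual objection would be nonspecific staining, but your negative littermates will expose that.

They cannot expose missing signal, and your aim depends on one antibody detecting its target equally well in two different surroundings. Antibodies report only the sites available to them, so a dark region may hold plenty of protein. Clumps of huntingtin illustrate this: one antibody draws a hollow ring where another fills the centre. The first site is probably less available inside, although nobody knows why.

Your neurons could be the bright rim, and your astrocytes the dark centre. In brain fixed this way, routine anti-GFP staining can label neurons strongly and expressing astrocytes weakly. Fixation probably masks the sites, pushing dim, finely branched cells below detection. The size of the undercount is unmeasured, but it could lead you to describe a broadly active transgene as mainly neuronal.

Please write heat retrieval into the protocol. Split adjacent sections from each animal, littermates included, into two sets. Before blocking, heat one in 0.1 M Tris, pH 8.0, with 50 mM glycine for 15 minutes at 80°C, then cool and rinse it. Stain and image both identically, taking thresholds from matching negative tissue. Confirm that NeuN and GFAP staining survive. If the GFP-positive share of astrocytes rises while the littermates stay blank, use retrieval for the whole study.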